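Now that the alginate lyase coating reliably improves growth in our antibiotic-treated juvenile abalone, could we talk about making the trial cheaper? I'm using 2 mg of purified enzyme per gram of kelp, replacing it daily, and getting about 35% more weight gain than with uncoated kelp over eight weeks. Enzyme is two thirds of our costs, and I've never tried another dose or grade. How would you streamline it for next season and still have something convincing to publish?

I'd cut the dose first and try a cheaper grade alongside it, since 2 mg per gram may be well above what you need.

Before the season, coat kelp with 0.1, 0.25, 0.5, 1 and 2 mg per gram. Measure retained activity after 0, 4, 24 and 48 hours in seawater at tank temperature, following alginate cleavage at 235 nm. Include a food or technical grade matched by activity units, then pilot the best options for three or four weeks.

For the eight-week trial in antibiotic-treated animals, I'd use:

- Your current 2 mg coating, to link to your existing results.
- Two lower purified doses, probably 0.1 and 0.5 mg.
- The cheap grade, matched to the activity of 0.5 mg.
- Vehicle, plus heat-inactivated enzyme and serum albumin at 0.5 mg each, to separate catalysis from extra protein.

If your abalone digest kelp poorly, even a little accessible protein might explain part of the 35%, so put 2 mg albumin in the pilot to check.

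Add a group without antibiotics if you want to claim restored growth. Aim for four to six independent tanks per group, checking power against last season's tank variation, and record intake as well as growth. Size for active versus inactivated enzyme, allowing for a smaller gap than against uncoated kelp. Base the mechanistic claim on purified enzyme, because crude grades contain other activities.

Coating only slightly more kelp than they eat, and offering it at dusk, should save enzyme immediately. Replacing it every other day is worthwhile only if activity lasts and the kelp stays sound. If enzyme washes off quickly, try a thin agar binder.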